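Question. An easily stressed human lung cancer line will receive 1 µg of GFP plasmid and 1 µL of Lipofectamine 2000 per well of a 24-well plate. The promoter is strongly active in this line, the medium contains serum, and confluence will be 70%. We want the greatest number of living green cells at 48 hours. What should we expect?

Model answer. A weak promoter would be the usual concern, but this one suits the line. More relevant is that cells must function soon after being manipulated, when their own reaction can magnify a small insult. A corner cut in chick retina, probably by injuring it slightly, can set off a wave that silences the whole piece.

With complexes as the insult, expect a yield below the line's potential. If it is sensitive to lipofection, over half the cells may die, while the attached survivors suggest only inefficient delivery.

Much of this death can be caspase-dependent apoptosis. Add the pan-caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes before the complexes, and maintain it to readout. Count floating and attached cells together. If apoptosis is what limits this line, both viability and the green fraction may rise, so compare with matched DMSO wells before adopting the inhibitor.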